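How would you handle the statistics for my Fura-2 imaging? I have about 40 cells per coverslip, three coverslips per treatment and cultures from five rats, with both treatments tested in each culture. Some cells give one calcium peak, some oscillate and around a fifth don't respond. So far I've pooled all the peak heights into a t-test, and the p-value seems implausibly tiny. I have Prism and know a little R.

I'd analyze this as five paired observations, one pair per rat. Cells from the same culture aren't independent, so pooling roughly 1,200 of them makes the p-value far too small.

1. Define a responder using one rule for both treatments, such as a 340/380 rise exceeding five baseline standard deviations. If you ended with a viability stimulus, exclude cells that failed it.
2. Give each responder one amplitude, such as its largest rise above baseline within a fixed window, so oscillators don't count repeatedly.
3. For each coverslip, calculate the percentage responding, mean responder amplitude and percentage of responders oscillating. Choose one primary outcome on biological grounds.
4. Average the three coverslips for each treatment within each rat.
5. Enter five rows and two columns in a Prism Column table and run a paired t-test. Use the ratio paired version for amplitudes if the effect is proportional.

Report the effect with its 95% confidence interval, and plot the five connected pairs over faint individual cells. Avoid Wilcoxon here, since five pairs can never reach a two-sided p below 0.05.

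If cell counts are very uneven, use lmerTest in R with `lmer(amplitude ~ treatment + (1|rat) + (1|rat:treatment) + (1|coverslip))`, giving every coverslip a unique ID. With your balanced design, it should tell much the same story.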